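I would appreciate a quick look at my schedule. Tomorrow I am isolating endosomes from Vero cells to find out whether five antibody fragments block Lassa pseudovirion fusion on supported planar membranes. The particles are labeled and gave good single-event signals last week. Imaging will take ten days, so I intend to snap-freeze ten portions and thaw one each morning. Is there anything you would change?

Yes, skip the freezing and refrigerate the whole batch at 4 °C. Membranes from thawed endosomes can be misshapen and unable to support fusion even though particles attach normally, which looks just like antibody blockade. In the refrigerator, you have up to two weeks, at a cost of roughly 25% of fusion activity. Support for that number is limited, so verify each morning that a newly spread membrane is smooth and that particles fuse without antibody. Judge each fragment's fused-to-docked ratio against that morning's buffer control.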